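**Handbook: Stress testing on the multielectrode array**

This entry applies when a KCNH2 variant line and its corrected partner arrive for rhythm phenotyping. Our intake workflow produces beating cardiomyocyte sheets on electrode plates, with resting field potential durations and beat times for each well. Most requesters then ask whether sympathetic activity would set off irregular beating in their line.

1. **Couple variant-carrying sympathetic organoids to the sheets.** KCNH2 variants can make neurons overactive. Pipetting in isoprenaline leaves out that defect and can produce reassuringly even beats.
2. Prepare fully corrected wells, fully variant wells, and corrected muscle with variant neurons. The mixed wells show what the nerves contribute.
3. Establish that nicotine speeds up corrected cocultures. The supporting evidence is narrow and comes from rings fused for six weeks, so coupling on plates needs checking. Plate spares and log nonresponders.
4. Take a baseline, then add 100 nM atropine, because the organoids include cholinergic cells.
5. Add 30 µM nicotine with acquisition running, and **score the first 30 seconds**. Waiting for the plate to settle can lose the response.
6. Compare the standard deviation of beat intervals with baseline and among groups. Review waveforms, since acceleration alone also raises this number.
7. Give nicotine to variant sheets without neurons to detect direct effects, and run 1 µM isoprenaline separately for comparison.
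8. Pretreat additional wells with 1 µM propranolol. Do not dismiss a neuronal cause if irregularity remains, because it can resist beta-blockade.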